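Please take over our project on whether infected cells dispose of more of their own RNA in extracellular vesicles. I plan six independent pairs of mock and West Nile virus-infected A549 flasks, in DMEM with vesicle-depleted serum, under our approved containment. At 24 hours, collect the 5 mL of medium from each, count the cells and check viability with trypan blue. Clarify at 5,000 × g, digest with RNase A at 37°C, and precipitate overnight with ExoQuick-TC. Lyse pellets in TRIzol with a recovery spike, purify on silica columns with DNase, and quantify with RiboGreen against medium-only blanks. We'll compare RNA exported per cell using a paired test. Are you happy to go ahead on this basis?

I'll follow what ends up in the pellet, because RiboGreen reports RNA without regard to its origin. Precipitation after RNase treatment is a reasonable measure of vesicle RNA when vesicles are the main protected particles in the medium. Infected cultures also contain West Nile virions, which are enveloped and roughly 50 nm across. They will stay in suspension at 5,000 × g, shield their genomes from RNase A, and precipitate with ExoQuick.

Would that contribute enough to matter? An 11 kb genome weighs roughly six billionths of a nanogram. As a rough estimate, one to ten billion particles per flask, including non-infectious ones, would supply 6 to 60 ng. That could match or exceed the vesicle RNA in 5 mL of medium. It would appear only in the infected flasks, so neither the blanks nor the recovery spike would correct it, and all six pairs could show a convincing increase with no change in host export.

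Other risks seem smaller. Serum RNA is addressed by depletion and blanks, and DNA by DNase. Dying cells can shed RNA-containing fragments, but the early harvest, clarification and viability check limit that concern reasonably well.

I considered separating out the virus, but its size and density overlap with those of vesicles, and vesicles can themselves carry viral RNA. Subtracting genomes measured by RT-qPCR would help, though a small difference between two large, differently calibrated numbers would be fragile. Identifying the RNA by sequence is more direct.

I would not go ahead with RiboGreen as the deciding measurement, as I am confident it risks counting virus production as host RNA disposal. My one change is to sequence total RNA from the same preparations, without poly(A) selection or ribosomal depletion, and compare human-mapping RNA per cell, scaled to the spike. An increase would then support greater release of protected host RNA.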